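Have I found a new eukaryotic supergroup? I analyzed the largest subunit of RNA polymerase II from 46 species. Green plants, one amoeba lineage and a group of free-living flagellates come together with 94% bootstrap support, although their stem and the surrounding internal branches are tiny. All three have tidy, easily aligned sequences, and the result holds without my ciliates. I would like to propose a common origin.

Best answer: Those tidy sequences could be the explanation. If their true cousins evolved faster and were drawn toward each other, your three would be stranded together, resembling one another only in what they never lost. Moderately fast lineages can do this even with the ciliates gone.

After a chi-square composition check, build two rankings that ignore your topology. For one, count substitutions private to each species in almost constant columns. For the other, create 100 random sequences matching your alignment's length and mean composition, and see where parsimony puts each, using 20 random addition orders.

Now peel away every species or group catching at least 5%, and go again. Expect four rounds or so, relying on rank as the set shrinks. Finish by rescoring just the slowest representative of each remaining lineage.

Are your three always at the bottom? Is the next slowest their sister? The first pattern makes the group indistinguishable from artifact, and the second deepens the suspicion. Check whether a shared functional domain predicts it too. The approach rests on limited evidence and cannot disprove kinship, so look for agreement from other genes or indels.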